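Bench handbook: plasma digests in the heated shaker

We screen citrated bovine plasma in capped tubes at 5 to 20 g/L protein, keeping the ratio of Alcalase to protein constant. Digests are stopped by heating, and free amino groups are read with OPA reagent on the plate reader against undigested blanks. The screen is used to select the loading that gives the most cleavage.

1. Reserve some untreated plasma, because the effect needs checking in this format.
2. Dialyse the remainder cold against distilled water (14 kDa) until successive baths stay near 1 µS/cm. Small solutes can cost about a third of the hydrolysis even at 5 g/L, so the most dilute tube is no baseline.
3. Redetermine protein before diluting or dosing enzyme, because its concentration shifts in the tubing.
4. Digest both preparations at the lowest and highest loadings, at matched pH. The gap measures what dialysis changes, which dilution alone cannot reveal.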